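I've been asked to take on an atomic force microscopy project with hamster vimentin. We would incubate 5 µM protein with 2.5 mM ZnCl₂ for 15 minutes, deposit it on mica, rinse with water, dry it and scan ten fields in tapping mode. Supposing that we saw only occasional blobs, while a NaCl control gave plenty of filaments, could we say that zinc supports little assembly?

That claim concerns the whole tube, but the measurement covers only what withstands transfer and rinsing. If converting something also changes where it ends up, inspecting one compartment understates the conversion. I remember this from lipid metabolism: cells export most of what they make from fluorescent sulfatide, so analysing them without their medium misses much of the breakdown.

Here the mica is what I keep and the rinse is what I pour away. Zinc is known to gather vimentin into bundles visible by light, although fixed, negatively stained electron microscope grids show only meagre, irregular deposits. The bundles probably adsorb badly or wash off. Mica is a different surface, so I can only suspect the same, but blobs couldn't distinguish failed assembly from failed recovery.

I'll put 5 µL of 10 µM vimentin on glass, stir in 5 µL of 5 mM ZnCl₂, and leave it under a coverslip for 15 minutes. With no rinsing or drying, I'll search wide fields by differential interference contrast, then confirm protein content by fluorescence using 20% FITC-labelled vimentin. Abundant fibres would mean that the scans are missing the product. The NaCl filaments, too fine for this, can be verified by electron microscopy.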